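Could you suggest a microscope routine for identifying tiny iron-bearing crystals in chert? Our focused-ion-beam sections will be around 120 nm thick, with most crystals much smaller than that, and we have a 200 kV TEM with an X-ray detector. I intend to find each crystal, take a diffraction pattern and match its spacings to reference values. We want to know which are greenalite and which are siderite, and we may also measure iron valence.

Change one thing in that routine: hold the beam on each area until the quartz spots fade, and then record the pattern you will index. Your crystals share the beam path with quartz, so an immediate pattern risks crediting them with host reflections and spots produced by diffraction through both crystals. In at least one chert, quartz reportedly drops out at 200 or 300 kV while enclosed greenalite and siderite continue to diffract.

Begin with whatever exposure could spoil. Collect any quartz data, since the quartz will not recover. Measure valence now or reserve untouched grains, because it could change without altering the pattern. A focused probe may itself damage greenalite. One usable energy-loss recipe is 120 kV, a foil about 70 nm thick, and a probe defocused to 130 nm wide, delivering 7,800 electrons per Å² over 30 s.

Next, find your diffraction exposure, for which no standard dose exists. Pick an enclosed grain you can sacrifice, showing quartz spots and recognizable mineral spacings at low dose. For greenalite, these must include the 7.2 Å basal spacing and the superlattice near 23 Å. Record a timed series without changing tilt or flux, and repeat with the flux raised gradually if quartz lingers. Expect double-diffraction spots to go when the quartz spots do, and judge only the mineral's own reflections.

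If these outlast the change from quartz spots to a halo, use that dose to guide the remaining grains. If they weaken and slight retilting does not restore them, if spacings move or new ones emerge, or if quartz will not clear, switch to low-dose nanobeam patterns from grains reaching both foil surfaces.

Finally, collect X-ray spectra from grains spanning a roughly 70 nm foil, so that quartz does not inflate the silicon signal. Assign greenalite where both spacings and the composition agree.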